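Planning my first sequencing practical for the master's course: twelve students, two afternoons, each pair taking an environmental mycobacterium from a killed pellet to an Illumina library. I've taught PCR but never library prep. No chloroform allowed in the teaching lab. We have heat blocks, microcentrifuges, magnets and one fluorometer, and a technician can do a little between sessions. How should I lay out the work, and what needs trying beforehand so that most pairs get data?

I'd extract on the first afternoon and make libraries on the second, using bead beating, magnetic clean-up and Illumina DNA Prep, which tolerates a wide range of inputs. You will need a vortexer and your PCR thermocycler.

For afternoon one, give each pair a match-head-sized pellet of a rapid grower, killed by a locally validated method. Vortex with 0.1 mm zirconia beads in 300 µL of 10 mM Tris for 5 to 10 minutes, spin, and clean 100 µL of supernatant with an equal volume of AMPure. Wash twice with fresh 80% ethanol, elute in 40 µL of Tris and quantify. This also gives them magnet practice. A bead-beating column kit is a good alternative if extracts are dirty.

Between sessions, have the technician adjust everyone to the same input, say 30 ng in 30 µL, substitute backup DNA where needed, and aliquot reagents with 20% spare.

Allow four hours for afternoon two. Tagment for 15 minutes at 55°C, stop, wash and run the index PCR, using six cycles for that input. Finish with the bead clean-up and quantification. If time runs short, stop after PCR and let the technician finish. Aim for at least 4 nM, and have your sequencing facility check sizes and pool. About 50× coverage is plenty, or roughly 350 Mb each.

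Rehearse everything a month ahead with the actual pellet batch and equipment, ideally with a novice pipetting, and sequence one library. Lysis is the likeliest failure, so compare 5, 10 and 15 minutes of vortexing. Check the killing step too, judging it by the rehearsal library, since harsh heating can denature DNA yet still leave enough double strands to tagment. Save the rehearsal DNA, libraries and reads as fallbacks.

On the day, preassign unique dual indexes and carry a blank and a good DNA control yourself. Put "keep beads" or "keep liquid" beside every magnet step, and have students save each supernatant in a labelled tube, so the commonest mistake is recoverable.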